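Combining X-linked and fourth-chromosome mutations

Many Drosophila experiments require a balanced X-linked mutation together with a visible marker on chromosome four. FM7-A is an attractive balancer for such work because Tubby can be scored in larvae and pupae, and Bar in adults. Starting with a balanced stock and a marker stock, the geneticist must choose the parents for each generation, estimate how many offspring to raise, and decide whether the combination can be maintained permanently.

Begin by writing FM7-A as two chromosomes, since a single symbol hides the fact that it is a translocation. Ts(1) bears the visible markers. Ts(4) is an entire, unmarked fourth joined to the rDNA and some 25–30 genes from the X tip. Without Ts(4), Ts(1)/Y males die, while Ts(1)/X females survive with one tip. Flies with normal X chromosomes can harbor Ts(4) invisibly.

Next, and most importantly, confirm that each planned parent is viable. A balancer male normally has room for only one marked fourth, because the other must be Ts(4). A stock balancing a lethal relies on these males and so can never be fixed for the marker. Change to another balancer, such as fluorescent FM7c, before selecting marker homozygotes, a step that also expels Ts(4). Alternatively, provide the tip through the free duplication Dp(1;f)1187.

Then estimate the yield. From Ts(1)/Y; Ts(4)/marker fathers and normal mothers, the proportion of daughters inheriting the marker is p = tv/(tv + 1 − t). Here t is the fraction of Ts(1) sperm carrying the marker, and v is the relative survival of the resulting daughters. As a first guess, set both to one half and expect to screen three daughters for each one wanted. The survival figure is rough, and t could be far smaller if Ts(4) pairs with the Y and separates from it. Run a small cross, count each sex separately, and divide the number required by the lower confidence limit of p.

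Finally, check the stock. Mate balancer females to males homozygous for recessive fourth-chromosome markers and backcross the balancer daughters. Roughly half the balancer sons are marked if the balancer is intact. Marked balancer daughters with essentially no marked balancer brothers indicate the translocation.

This structure is well supported for the publicly distributed strain, although its breakpoints are uncertain. FM7-A remains suitable for routine X balancing, but avoid it in bobbed tests and in X or fourth-chromosome nondisjunction assays, and allow for it in lethal screens and genome assemblies.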